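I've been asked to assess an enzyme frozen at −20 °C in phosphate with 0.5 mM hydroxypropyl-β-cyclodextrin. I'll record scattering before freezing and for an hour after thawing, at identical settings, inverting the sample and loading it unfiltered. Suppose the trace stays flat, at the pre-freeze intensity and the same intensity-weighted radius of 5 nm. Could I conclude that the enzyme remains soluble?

I'd be reading success from a calm appearance, which can outlast serious damage. Airway cells long expanded in ambient oxygen look normal, for instance, yet fall apart on differentiation. With frozen protein, a flat trace can mean only that existing aggregates have stopped growing, and then it takes sedimentation to learn what survived.

That deception requires aggregates to be present when recording starts. Could they be? Suspended ones would dominate the intensity-weighted radius. Had much protein settled out or stuck to the tube, the intensity from the small particles would have dropped. With both values unchanged from before freezing, there is no substantial hidden precipitate.

I would accept the reading and report that the enzyme remains soluble through one freeze and thaw in this formulation.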